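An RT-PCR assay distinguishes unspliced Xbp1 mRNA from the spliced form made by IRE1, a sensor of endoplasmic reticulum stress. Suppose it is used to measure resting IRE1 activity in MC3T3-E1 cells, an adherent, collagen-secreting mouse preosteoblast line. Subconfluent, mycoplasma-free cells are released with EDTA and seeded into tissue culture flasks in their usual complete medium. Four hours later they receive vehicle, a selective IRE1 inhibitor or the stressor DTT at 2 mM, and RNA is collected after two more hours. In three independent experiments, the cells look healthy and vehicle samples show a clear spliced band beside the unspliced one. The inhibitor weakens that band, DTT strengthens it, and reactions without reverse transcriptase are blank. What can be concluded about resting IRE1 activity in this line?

The spliced band looks real. Blank reactions without reverse transcriptase exclude contaminating DNA, and the band rises with DTT and falls with a selective inhibitor, as an IRE1 product should. Spliced and unspliced amplicons can form heteroduplexes that distort their proportions, but these require spliced product to exist, so they cannot explain away its presence.

Could the culture be chronically stressed? Subconfluent, healthy, mycoplasma-free cells in their usual medium give me little reason to suspect starvation, crowding or infection. Collagen secretion loads the endoplasmic reticulum, but that would be part of this line's normal physiology and a plausible source of true resting activity.

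The timing is harder to dismiss. A vehicle sample represents rest only if the cells have reached a steady state, and adherent cells are usually given at least a night to settle. These were detached just six hours before harvest. EDTA strips extracellular calcium and breaks adhesion, after which the cells must reattach, spread and rebuild their matrix in fresh medium. Those changes can disturb calcium handling and raise protein synthesis, either of which could transiently activate IRE1 without making the cells look ill.

The inhibitor helps only partly. Weakening the band within two hours suggests that splicing was still happening between hours four and six, so the signal is not merely leftover RNA. However, it would block activity provoked by replating just as well as resting activity. DTT shows that splicing can rise further, and three experiments with identical handling would reproduce the same disturbance.

I am confident that these cells have inducible, IRE1-dependent Xbp1 splicing six hours after replating, but their resting activity remains undetermined. There is a substantial risk that handling inflated or produced the band, although I cannot say that it did. I would compare this time point with still subconfluent flasks left undisturbed for about 48 hours, with no medium change before harvest. A band persisting there would support resting activity.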